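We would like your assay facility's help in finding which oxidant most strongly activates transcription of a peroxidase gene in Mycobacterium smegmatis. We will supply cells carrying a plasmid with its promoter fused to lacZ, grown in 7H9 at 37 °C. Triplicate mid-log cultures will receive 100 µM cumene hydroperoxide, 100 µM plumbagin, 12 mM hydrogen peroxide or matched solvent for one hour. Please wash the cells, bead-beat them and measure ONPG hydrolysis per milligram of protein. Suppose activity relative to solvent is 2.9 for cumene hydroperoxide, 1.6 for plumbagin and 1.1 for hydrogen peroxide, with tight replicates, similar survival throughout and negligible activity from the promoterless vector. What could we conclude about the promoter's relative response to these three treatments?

Your numbers measure active β-galactosidase per milligram of protein after an hour. For them to report transcription, the cells must translate the message and keep the enzyme working about equally well under every treatment.

Several possible problems look minor. Tight replicates make noise an unlikely explanation, the promoterless vector argues against background activity, and matched solvent accounts for the vehicle. Washing should remove oxidant that might interfere with the ONPG reaction, and normalising to protein handles differences in harvest and much of the variation in lysis.

Now look at the doses. Hydrogen peroxide is present at 120 times the concentration of the other two compounds. That does not make it 120 times as stressful, since their chemistries differ and catalase clears it. Still, millimolar peroxide can oxidise proteins and stall translation, and it could do so for a good part of your single hour. The promoter might fire strongly while the cells make little new working enzyme. Because β-galactosidase is stable, the pool made before treatment could remain, leaving a ratio very near 1.1.

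Does similar survival exclude this? It tells us that cells eventually recover and form colonies. A cell can stop making protein for an hour and still do that. Nor does washing restore protein that was never made. The hydrogen peroxide value therefore fits either an unresponsive promoter or a responsive promoter with a disabled readout.

The other two results are easier to read, because impaired protein synthesis would tend to hide induction. Both suggest real activation, although their sizes could also be dampened unequally.

I would conclude that cumene hydroperoxide gives the most reporter activity at these doses, and that it and plumbagin probably activate the promoter, while leaving hydrogen peroxide unranked for transcription. Before naming the strongest inducer, make one check by measuring lacZ messenger RNA with quantitative RT-PCR under the same four conditions, early in the exposure and at one hour, against a stable reference such as 16S RNA. I am confident that the enzyme data alone cannot settle the ranking, but suppression by hydrogen peroxide remains a plausible risk that these results do not demonstrate.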